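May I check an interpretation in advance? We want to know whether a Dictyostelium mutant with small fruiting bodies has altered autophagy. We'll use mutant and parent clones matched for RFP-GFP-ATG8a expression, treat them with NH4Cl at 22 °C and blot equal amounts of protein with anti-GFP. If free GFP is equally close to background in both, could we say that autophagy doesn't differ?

Unequal reporter levels would be most people's worry, but your matched clones take care of that. I'm more concerned that your evidence would be the absence of a product several steps downstream. When a signal needs more than the activity being tested, active and inactive samples can look equally blank. Immunologists lose useful T cells this way by screening for division: some kill tumour cells without measurably dividing, possibly because division takes additional stimulation.

For you, the activity is lysosomal removal of ATG8a, and the added demand is a cut between RFP and GFP. Without it, the parent's autophagy would be invisible, and you could clear a mutant that is really defective.

So no, you couldn't. Under this treatment, Dictyostelium can accumulate intact RFP-GFP as the product of autophagy, with no detectable free GFP. Find that band near 54 kDa, verify it with anti-RFP, and express its anti-GFP signal as a share of the 54 and 70 kDa bands combined. Run an ATG12 or ATG16 knockout alongside, expecting a weaker band that may not vanish. If your mutant's share is low too, check live cells, where red-only puncta should make up less of the red-only plus yellow total.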